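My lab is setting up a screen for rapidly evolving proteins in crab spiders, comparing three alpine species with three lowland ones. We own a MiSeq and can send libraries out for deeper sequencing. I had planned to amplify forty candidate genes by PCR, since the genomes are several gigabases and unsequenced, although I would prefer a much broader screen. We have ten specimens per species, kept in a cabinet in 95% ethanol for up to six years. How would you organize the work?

Try sequencing their RNA before you order primers. Spiders held for years in 95% ethanol at room temperature can still give transcriptomes approaching 90% BUSCO recovery, probably because drying slows degradation and overlapping fragments suffice for assembly. You could screen a few thousand shared single-copy genes, whereas PCR limits you to forty guesses.

Run this on a few animals first, including one of the oldest.

1. Retain a voucher for each species, since extraction consumes the animal. Blot another on filter paper and grind its whole body in a tube over liquid nitrogen.
2. Recover total RNA with 900 µl TRIzol, adding 8 µl glycogen as a carrier. Use more for large bodies.
3. Compare extracts on a Bioanalyzer Pico chip. Choose by the full size profile, as a natural break in 28S rRNA can distort integrity numbers.
4. Generate and amplify cDNA by a low-input protocol, then build Nextera XT libraries.
5. Isolate 500–700 bp fragments by two-sided bead cleanup and sequence 250 bp paired ends. Check libraries on the MiSeq, and outsource more depth if subsampling shows gene recovery still climbing.
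6. Run Trinity or rnaSPAdes, followed by CD-HIT at 90% identity. Exclude prey and microbial sequences, and predict coding regions from the longest transcripts.
7. Search curated arachnid OrthoDB groups with HaMStR at an E-value under 1e-20, and cross-check against de novo OMA groups.
8. Build the tree from alignments with at least 200 amino acids and at most 50% missing data, then estimate dN/dS from codon alignments.

Tally complete and fragmented BUSCOs separately, and look for coverage piling up at 3′ ends. The expected yield applies to good extracts, and how often extraction fails is unknown. Use your spares before moving a troublesome species to DNA or fresh material. This approach has not been established for expression levels, so confine the altitude comparison to sequence changes.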